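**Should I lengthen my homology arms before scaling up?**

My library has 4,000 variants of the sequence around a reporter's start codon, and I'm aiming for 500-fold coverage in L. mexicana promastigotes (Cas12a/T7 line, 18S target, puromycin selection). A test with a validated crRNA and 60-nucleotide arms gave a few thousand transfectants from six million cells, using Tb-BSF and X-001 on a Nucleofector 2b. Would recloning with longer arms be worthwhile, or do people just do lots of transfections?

**Best answer:** Leave the arms alone, since extra length is unlikely to help once the site is cut. Repeating your test would take hundreds of pulses. Your big remaining gains are the Lonza Basic Parasite Nucleofector kit, worth about 20-fold over Tb-BSF on that same program, and a much denser load.

At around 1%, 10⁸ cells yield a million transfectants. Your 4,000 × 500 therefore takes two cuvettes. Buy four.

Wash 10⁸ cells with Tb-BSF and take them up in 100 µL of kit reagent. Add linearized donor and crRNA template, 10 µg apiece, heat-sterilized together in 20 µL of water. Zap all 120 µL once with X-001 in the cuvette Lonza supplies. Dilute into 20–50 mL, keep your Cas12a drug on, and start 40 µg/mL puromycin six hours later.

Only one group's data support that gain in Leishmania, so check a trial cuvette and adjust. Do limiting dilutions before outgrowth, for the real pool too: efficiency = −ln(empty well fraction) ÷ input cells per well. Always passage over two million viable transfectants, and sequence against your plasmid prep to spot dropouts.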